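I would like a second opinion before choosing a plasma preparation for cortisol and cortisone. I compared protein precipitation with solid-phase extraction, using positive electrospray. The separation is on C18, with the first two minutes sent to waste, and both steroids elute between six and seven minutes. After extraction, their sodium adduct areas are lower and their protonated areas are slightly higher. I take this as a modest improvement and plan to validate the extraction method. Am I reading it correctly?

Yes, you can take that result at face value. Adduct areas become misleading when analytes elute in or just behind a heavy sodium band, as polar amino acids do in HILIC of plasma. Removing most of the sodium can then make their [M+2Na−H]⁺ peaks larger, probably because the relief from suppression outweighs the reduced tendency to form adducts.

On your C18 column, sodium salts are essentially unretained and go to waste minutes before the steroids arrive. Neither compound is being ionized within a sodium band, so you have no reason to expect that reversal. Smaller adducts with larger protonated peaks are an ordinary, welcome outcome of cleanup.

Go ahead with routine validation. Quantify the protonated ions against labelled internal standards. Measure recovery by comparing plasma spiked before and after extraction, and measure matrix effects by comparing spiked extracts with neat standards, allowing for the endogenous steroids. Then check linearity, accuracy and precision across your working range. Adopt the extraction if its performance justifies the extra handling.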